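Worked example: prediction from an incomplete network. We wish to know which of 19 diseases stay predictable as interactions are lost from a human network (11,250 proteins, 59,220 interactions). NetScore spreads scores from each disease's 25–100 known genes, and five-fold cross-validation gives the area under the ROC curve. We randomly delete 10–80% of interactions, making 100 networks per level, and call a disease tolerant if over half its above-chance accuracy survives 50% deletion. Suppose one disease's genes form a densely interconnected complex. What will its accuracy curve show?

Each thinned network is compared with the intact one, using the same disease genes. Deletion removes the same expected fraction of links everywhere, but its effects do not cancel between disease genes and background. Sparsely connected proteins soon lose their routes to the seeds, whereas complex members have many alternatives. As a rough illustration, a held-out gene linked to ten training genes keeps at least one such link with 99.9% probability at 50% deletion, and 89% at 80% deletion. Its score falls, but ROC area depends on rank, and competing scores fall too.

One concern is that complex members may outrank the background simply because they have more interactions than the average of about 10.5. To explain the result, that general advantage would have to rival the signal from numerous direct links to seeds, which is unlikely for a dense complex. Likewise, pull-down records may inflate the density, but that limits extrapolation to real missing data without changing this curve.

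The curve should therefore start high, probably above 0.9 as a rough estimate, stay nearly flat through 50% deletion, and bend downward mainly around 70–80%. The disease will comfortably qualify as tolerant, because its redundant connections preserve the ranking.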